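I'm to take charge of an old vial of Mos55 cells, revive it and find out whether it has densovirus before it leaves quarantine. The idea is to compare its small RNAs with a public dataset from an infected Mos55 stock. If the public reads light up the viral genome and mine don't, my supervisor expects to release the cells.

That comparison can't clear my vial. Two Mos55 stocks can both be RT-PCR-positive, with one making masses of viral piRNAs and the other no detectable viral small RNAs. The public data would show that my alignment runs properly, but those cells have their own culture history and RNA preparation.

So I need primers for two densoviral regions and a ribosomal protein gene, plus some known positive material. Viral DNA may come through the RNA extraction, so I'll leave one aliquot alone and digest 10 µg portions with DNase I or RNase A for 30 minutes at 37°C. After heating to 65°C, phenol–chloroform extraction and isopropanol precipitation, I'll make random-primed cDNA and run the PCRs, including no-template and no-reverse-transcriptase tubes.

I want agreement between the viral amplicons. DNase-resistant signal that needs reverse transcriptase points to transcripts, and RNase-resistant signal points to DNA. A confirmed positive makes these cells infected, even with zero reads. They stay in quarantine unless the direct test is negative and its controls behave.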